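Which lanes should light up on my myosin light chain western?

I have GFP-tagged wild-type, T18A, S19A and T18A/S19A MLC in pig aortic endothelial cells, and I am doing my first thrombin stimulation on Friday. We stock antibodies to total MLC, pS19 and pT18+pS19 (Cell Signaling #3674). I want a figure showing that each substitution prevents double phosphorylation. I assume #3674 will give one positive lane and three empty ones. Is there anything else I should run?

Run Phos-tag gels alongside your western, and plan on two positive #3674 lanes: wild type and S19A. T18A and T18A/S19A should be empty at the fusion protein's size. Kinases such as Rho-kinase can still modify T18 in S19A, and this antibody picks up that product on blots. With regular SDS-PAGE alone, your figure would seem to show a doubly phosphorylated S19A.

Someone may tell you that the antibody has already proved specific. It does look that way in native lysates and by immunofluorescence, but you need to establish it for your particular mutants and readout. Here is what I would do.

1. Lyse each line with and without thrombin, stimulating for roughly three minutes. Use all three antibodies. With anti-pS19, your positives should be wild type and T18A.
2. Bring along vector-control cells so you can tell the cells' own MLC from yours. Don't use it as an internal standard, as its level can drop when you overexpress a construct.
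3. Load those same samples on 10% gels made with 30 μM Phos-tag plus 60 μM MnCl2. Give the gels 30 minutes in transfer buffer with 2 mM EDTA and another 15 in plain transfer buffer, then transfer.
4. Probe a separate blot with each antibody, using GFP-tagged wild type as your reference. Its fastest band has no phosphate, the next has one, and the slowest has two. This comparison makes your figure: S19A should react with #3674 at the one-phosphate level, and the double mutant should react with neither phospho-antibody.
5. Take your numbers from total MLC, using fraction = band density / summed density of the three forms.
6. If you add images, validate them separately. S19A cells stain very poorly, which doesn't mean pT18 is missing.

I can't predict how strong S19A will look beside wild type. The evidence covers just this antibody in your cell type, so recheck if you switch suppliers or agonists.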